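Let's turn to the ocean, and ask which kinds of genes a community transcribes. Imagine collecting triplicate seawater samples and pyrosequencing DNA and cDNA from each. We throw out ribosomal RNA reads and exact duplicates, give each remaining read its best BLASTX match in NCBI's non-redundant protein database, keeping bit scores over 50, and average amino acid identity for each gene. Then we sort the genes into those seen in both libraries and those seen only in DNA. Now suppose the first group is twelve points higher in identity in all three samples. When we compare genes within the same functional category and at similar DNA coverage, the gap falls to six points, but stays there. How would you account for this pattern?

Your matching removes half the gap, which suggests that transcribed genes are enriched for conserved housekeeping functions and for abundant organisms or widely shared core genes. The remainder needs something beyond those categories.

I would consider the database, since best-hit identity reflects which relatives have been sequenced as well as evolutionary rate. To explain all six points, though, well-represented lineages with, say, a twenty-point advantage would need a share thirty percentage points larger among expressed genes, even at matched function and coverage. Some skew is plausible, but coverage matching should already absorb much of it, and both groups face the same broad database. Comparing genes within individual taxa would measure what remains.

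Also, absence from cDNA at this sequencing depth often means low expression, so your groups really contrast more and less heavily transcribed genes.

The likeliest account is that highly expressed genes evolve more slowly. They experience stronger purifying selection, partly because misfolding and misinteraction cost more in abundant proteins, while rarely transcribed genes include more fast-changing accessory genes. I would attribute roughly half your gap to function and abundance, and the rest mainly to this link between expression and constraint, although the exact size will depend on the references available.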